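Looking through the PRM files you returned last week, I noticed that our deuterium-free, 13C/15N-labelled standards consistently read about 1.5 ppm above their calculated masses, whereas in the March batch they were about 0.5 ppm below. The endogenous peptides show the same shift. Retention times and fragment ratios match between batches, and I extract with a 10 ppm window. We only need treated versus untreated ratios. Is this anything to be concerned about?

No, this is ordinary calibration drift. Standards and endogenous peptides moved together, retention times and fragment ratios agree, and a 2 ppm change between batches is normal for an Orbitrap.

An error of 1.5 ppm sits comfortably inside your extraction window, whether that means plus or minus 10 ppm or 10 ppm in total, so you aren't losing peak area. A labelling problem wouldn't shift the endogenous peptides as well.

Keep the same settings, calculate light-to-heavy ratios, and compare treated with untreated as planned. Nothing needs recalibrating or rerunning. It would only be worth raising if a future batch approached 5 ppm, or if the light and heavy forms showed clearly different errors, which can indicate interference.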